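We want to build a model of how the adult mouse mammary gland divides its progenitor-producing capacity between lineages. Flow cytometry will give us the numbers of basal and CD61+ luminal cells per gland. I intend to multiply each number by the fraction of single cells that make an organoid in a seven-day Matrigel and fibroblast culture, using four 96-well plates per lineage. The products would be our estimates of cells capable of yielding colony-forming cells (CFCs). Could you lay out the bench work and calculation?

The multiplier matters most. Organoid counts find only about half of the luminal wells that contain CFCs, while finding most basal ones. Your luminal estimate would be roughly halved, and the model would give the basal lineage too large a share. More plates would only make that wrong share more precise.

Start with pilot wells from both lineages.

1. On day 7, write down whether each well has a visible structure.
2. Collect all of them individually, including wells where you see nothing. Treat with 5 mg/ml dispase for 60–90 minutes at 37°C, follow with 0.25% trypsin/EDTA for 3–4 minutes, and pipette the cells apart.
3. Seed each harvest into its own adherent culture with irradiated fibroblasts and mammary colony medium containing serum and EGF. Include 10 µM Y-27632 and incubate at 5% oxygen.
4. Count colonies 6–7 days later. Flag wells giving a single colony, because an undivided founder could account for it.
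5. For each lineage, cross-tabulate the visual and colony scores. Inspection will serve only if they agree closely in both. If the apparently empty wells alter the lineage shares, replate the full set.

Then calculate, for each lineage:

CFC-yielding cells per gland = cells per gland × (wells giving colonies ÷ wells assayed).

Expect similar frequencies in the two lineages. Enter output as a separate model parameter, correcting colony counts for dilution and retaining the median and distribution. A typical positive basal clone contains about seven times as many CFCs as a luminal one.

Label the estimate as cells that yield CFCs after culture. These are 1.5 to 3 times as frequent as cells that form colonies directly, so a parameter for pre-existing CFCs needs an assay of freshly sorted cells. A stem cell parameter needs transplantation.

Plan on using the replating fractions in the model, unless your pilot shows close agreement in both lineages.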